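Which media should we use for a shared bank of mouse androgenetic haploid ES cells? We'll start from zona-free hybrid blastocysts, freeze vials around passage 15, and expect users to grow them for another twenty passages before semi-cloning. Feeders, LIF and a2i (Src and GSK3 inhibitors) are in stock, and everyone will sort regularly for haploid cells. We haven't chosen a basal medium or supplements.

Best answer: Losing haploidy is what people generally ask about, and your regular sorting covers it.

I'd think about the distance between making the line and using it. It's tempting to pick whichever medium establishes cultures best and keep it forever, but establishment says little about whether epigenetic information survives months of copying.

For your cells, that information is methylation at H19 and IG-DMR. With a2i and serum, early passages look fine, and then methylation and birth rates fall. The serum is probably to blame. You could approve a bank that later disappoints its users.

Write two stages into the protocol, both on feeders and both containing 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF. The first is DMEM with 15% fetal bovine serum, for plating and one or two passages, since a serum-free start gives outgrowths you can't propagate. The second is serum-free 1:1 DMEM/F12 and Neurobasal with N2, B27 and 2 mM GlutaMAX. Check both regions by bisulfite sequencing before banking and at late passage, and tell users to stay in the second medium permanently.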